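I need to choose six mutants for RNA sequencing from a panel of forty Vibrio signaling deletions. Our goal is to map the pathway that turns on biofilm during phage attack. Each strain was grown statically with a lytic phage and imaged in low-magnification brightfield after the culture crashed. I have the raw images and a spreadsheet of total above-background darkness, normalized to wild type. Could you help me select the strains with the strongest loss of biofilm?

Rebuild the scores before selecting anything, because your best candidates may look normal in that spreadsheet. Strains making little matrix can aggregate extensively after lysis, and total darkness may then put them level with wild type or above it.

Run wild type and a mutant lacking essential matrix synthesis genes under the screen's conditions, with and without phage. None of your signaling deletions can replace this control. Such aggregation is documented for only one host and phage, so check whether it occurs in yours.

Segment the new and original images alike: invert, normalize local contrast, Gaussian-blur, apply a fixed threshold, and median-filter. Pick an area ceiling that drops the infected null's aggregates and preserves mature wild-type colonies. Check in separate wells that the null approaches zero and that small or merged colonies are kept. If sizes overlap, rescreen with a matrix label.

Rescore every strain as retained inverted intensity relative to wild type, with aggregates in their own column. Sequence six that stay lowest across nearby ceilings and also show reduced matrix staining or reporter activity.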